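A biochemist who has purified a photosystem through several separations naturally assumes that every pigment left is built in. Yet loose carotenoid can tag along, unequally between samples, and look like the effect of a mutation. Another gentle gradient shows which spectral features really belong.

Virologists meet something similar when they pellet cell-released vesicles from flavivirus-infected cultures. Virus comes down too, adding its RNA to the apparent cargo. Moderate heat opens the virus so that an enzyme can digest that RNA, while surviving vesicles protect their own.

In each case, travelling together has been mistaken for belonging together.

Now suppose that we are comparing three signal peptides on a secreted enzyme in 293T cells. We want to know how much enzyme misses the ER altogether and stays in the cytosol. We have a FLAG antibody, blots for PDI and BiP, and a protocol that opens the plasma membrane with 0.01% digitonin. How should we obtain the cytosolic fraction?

Whatever we collect will be defined by how it separates, so anything separating the same way will be added to it. Cytosol corresponds to our photosystem, and transport vesicles to the loose pigment. They carry correctly imported enzyme, so a good signal peptide could be blamed for failures that never occurred. We can borrow the extra separation and the digestion, though not the heating. Our unwanted material is the protected material, and we need its membranes intact to recognise it.

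The customary 16,000×g spin leaves these vesicles behind even when PDI and BiP pellet completely. That supernatant sets an upper bound on the free enzyme extracted. So follow it with 100,000×g for 30 minutes at 4°C, and look for Hsp90 without the vesicle marker ERGIC-53. Then give both supernatants 0.3 mg/ml trypsin for an hour at 4°C, with and without Triton X-100. Count as free the enzyme that stays soluble and is digested without detergent.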